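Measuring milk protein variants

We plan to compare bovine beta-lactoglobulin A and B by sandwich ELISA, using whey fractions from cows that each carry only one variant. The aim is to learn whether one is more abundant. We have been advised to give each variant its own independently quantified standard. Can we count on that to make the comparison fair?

Yes, provided the standards are intact and resemble the samples. Matching the variant removes the error caused by unequal response, because sample and standard then share the same response factor. That error is about fourfold for ancestral against Beta spike with one antibody pair. It isn't established for these milk proteins, so this procedure also settles whether we need two curves.

1. Purify A and B from whey handled like the samples, because damage or preparation differences can alter the response.
2. Quantify both by A280 with the appropriate extinction coefficients. Values assigned by the ELISA would conceal its bias.
3. Run duplicate dilution series on one plate, so that plate differences cannot pass for variant differences.
4. Calculate r = apparent B concentration on the A curve / known B concentration. This reveals a constant bias that parallel curves and good binding by each antibody cannot exclude.
5. If r stays within our tolerance of one, use A for both. Otherwise, confirm each standard's recovery with a second known preparation and compare the cows using separate curves.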